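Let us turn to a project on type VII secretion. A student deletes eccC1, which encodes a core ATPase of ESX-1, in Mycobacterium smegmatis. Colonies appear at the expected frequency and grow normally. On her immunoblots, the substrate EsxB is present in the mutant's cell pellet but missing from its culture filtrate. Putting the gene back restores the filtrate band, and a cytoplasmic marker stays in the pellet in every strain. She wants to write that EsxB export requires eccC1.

Her conclusion is sound, and it is worth seeing why a viable secretion mutant raises no special concern here.

Recall what happens with ESX-5 in slow-growing mycobacteria. Its core genes are ordinarily essential, but a permeable outer membrane lets cells survive their loss. Whoever picks a surviving knockout may therefore also be picking an unrelated envelope defect. Detecting the lipid PDIM does not exclude that, which is why we test those parents, mutants and complemented strains with ampicillin, looking for hypersensitivity that persists after the gene returns.

Now look at her organism and her gene. M. smegmatis is a fast grower with no ESX-5, and its ESX-1 system is dispensable for growth in culture. Her cells needed no second defect to form colonies, so the selection that worries us was absent. She has no reason to add an antibiotic assay.

We read the blots in the ordinary way. The substrate is made, export fails without the gene, complementation restores it, and lysis does not explain the signal. She can write her sentence.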